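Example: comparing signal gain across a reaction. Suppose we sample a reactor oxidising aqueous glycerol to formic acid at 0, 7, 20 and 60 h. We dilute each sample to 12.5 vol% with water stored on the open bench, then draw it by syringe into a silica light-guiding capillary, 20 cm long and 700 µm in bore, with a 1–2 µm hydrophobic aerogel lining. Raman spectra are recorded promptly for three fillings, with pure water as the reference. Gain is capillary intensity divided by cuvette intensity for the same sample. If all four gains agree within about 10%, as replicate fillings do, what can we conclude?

The lining guides light only while its pores hold air, so a sample that absorbed that air might draw liquid in and lose gain. However, seven-eighths of each sample is water already equilibrated with air, leaving little capacity to dissolve more during a prompt measurement. Even losing all the air would add only one atmosphere of suction, whereas forcing a mostly aqueous solution into such fine hydrophobic pores takes roughly tens of atmospheres. The lining should stay dry.

We can conclude that gain is constant, within the roughly 10% filling precision, across the compositions sampled from 0 to 60 h. One gain factor therefore serves for all four samples, and changes in capillary band intensities can be used to follow the reaction.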